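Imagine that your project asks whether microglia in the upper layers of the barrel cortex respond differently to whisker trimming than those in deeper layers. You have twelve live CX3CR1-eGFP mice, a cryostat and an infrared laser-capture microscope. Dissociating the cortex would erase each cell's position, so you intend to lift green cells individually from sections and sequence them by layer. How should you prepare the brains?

Most of you will say snap-freeze, to protect the RNA. Do that, and you will probably struggle to see your cells. Your next thought will be paraformaldehyde, and now you get less RNA, of poorer quality, from an already tiny sample. Here is what I want you to remember: soluble eGFP can stay visible without being fixed, provided you give the brain sucrose before you freeze it.

Run 20 ml of phosphate-buffered saline through the mouse, then 20 ml of the same buffer containing 20% sucrose. Leave the brain in buffered 30% sucrose in the fridge until morning, and freeze it in isopentane at −40 °C. Cut at 8 µm, dehydrate through ethanol and xylene, dry under vacuum, and collect around 400 cells per sample.

Doesn't that overnight wait ruin the RNA? You can still reach an integrity number above 8. Perhaps sucrose reduces freezing damage and eGFP leakage, but that is unproven, and the experience comes from a single laboratory. So examine one dried slide, and test its remaining RNA, before committing your colony.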